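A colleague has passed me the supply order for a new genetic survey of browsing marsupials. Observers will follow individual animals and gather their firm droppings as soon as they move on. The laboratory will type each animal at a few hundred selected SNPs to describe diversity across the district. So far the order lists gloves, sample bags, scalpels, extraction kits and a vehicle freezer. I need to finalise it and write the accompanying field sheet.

The customary plan is to bag the pellets, freeze them and pare off the surface later, but that can leave roughly two thirds of loci uncalled even with fresh material. Moving the surface cells into buffer before freezing recovers much fuller genotypes, more consistently across animals.

I am therefore ordering tubes in which a pellet can tumble, each preloaded with our kit's starting lysis volume (800 µL of CD1 for PowerFecal Pro). The sheet will tell observers to add one fresh pellet, cap, shake without crumbling it, and take it out again. I will underline the shaking, since buffer alone achieves little. They must chill the liquid, freeze it at −20°C promptly and deliver it frozen. We will extract directly from that liquid within a month.

This has little testing beyond fresh koala pellets in humid conditions. I will first use repeat pellets from a few of our animals to standardise the shake and check genotype agreement, judging success by the fraction of panel loci left uncalled in each sample.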